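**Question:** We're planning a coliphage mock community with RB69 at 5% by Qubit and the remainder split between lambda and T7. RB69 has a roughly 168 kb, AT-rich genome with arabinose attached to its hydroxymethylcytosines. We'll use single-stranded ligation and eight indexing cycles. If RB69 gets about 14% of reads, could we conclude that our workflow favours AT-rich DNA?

**Best answer:** That inference takes the input as known, although one binding reagent measured chemically distinct targets. Binding depends on local surroundings, so equal quantities needn't give equal signals. There is an antibody, for example, that recognises a modified DNA base or largely ignores it according to what sits on the opposite strand, by an unknown mechanism.

If the dye responds weakly to RB69's sugar-coated DNA, your pool will exceed 5% from the outset, and you'd be attributing a measuring error to base composition.

For glucosylated, hydroxymethylated T4 DNA, Qubit's apparent shortfall is about threefold. Ligation preserves much of the excess, giving around two to three and a half times the expected share, whereas multiple displacement amplification causes severe loss. RB69 carries a different sugar, so it needs its own check.

On thoroughly purified stocks, divide RB69's absorbance-to-Qubit ratio by that of lambda and T7 to obtain k. Its predicted share is 5k/(5k + 95), about 14% if k is three. Investigate AT bias only if the reads clearly exceed that corrected share.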